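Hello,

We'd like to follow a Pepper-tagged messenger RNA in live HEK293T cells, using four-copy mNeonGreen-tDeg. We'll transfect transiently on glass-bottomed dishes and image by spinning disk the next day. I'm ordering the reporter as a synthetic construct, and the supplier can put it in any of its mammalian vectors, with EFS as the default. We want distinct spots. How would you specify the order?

Hello,

The order will fix how much protein you make, while your readout depends on the difference between its stable and unstable forms. Quantity can make up for a built-in handicap. In mice, a transcription factor weakened by a deletion can become more abundant, possibly by losing self-repression, and the surplus masks part of its weakness.

Your reporter's handicap is deliberate: it gets destroyed unless it holds Pepper. Make enough and unbound copies remain anyway, creating a haze in which you could miss real transcripts.

Ask for UbC, plus a miniCMV version. The reporter stays dark only within a window of expression, and EFS lies above it in transiently transfected HEK293T cells, probably because degradation falls behind. With circular Pepper, expect bright controls and about twofold activation from EFS, compared with tenfold from UbC and sixfold from miniCMV. Those ratios may not hold for your messenger RNA, so test both constructs with and without it, at your imaging time and with comparable RNA expression. Choose the one with the best contrast, visible spots and nearly dark cells when the RNA is omitted.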